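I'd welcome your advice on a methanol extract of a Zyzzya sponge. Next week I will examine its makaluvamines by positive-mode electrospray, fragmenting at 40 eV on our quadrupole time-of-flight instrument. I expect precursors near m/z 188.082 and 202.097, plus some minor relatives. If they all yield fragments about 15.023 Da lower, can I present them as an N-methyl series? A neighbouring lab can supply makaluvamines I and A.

Identify each precursor by its formula and a reference-spectrum match before grouping anything. Your lighter ion fits protonated makaluvamine I, calculated at 188.0818. That compound is methyl-free and nevertheless loses •CH₃ and CH₄ in exactly your experiment. The heavier ion fits the methylated makaluvamines A or C, at 202.0975. A shared loss therefore cannot make them an N-methyl series.

Accept both standards. Calibrate, determine your mass offset on known compounds, and acquire I and A alongside the extract with identical settings. From I, look for 173.058 and 172.051. Losing NH or •NH₂ instead would give 173.071 or 172.063, so your error must be comfortably smaller than that roughly 0.013 Da spacing.

Next, compare the extract's complete spectra and retention times with the standards, keeping the methyl-loss peaks in the comparison. Present a match to A as N-methylated and a match to I as unmethylated. Show minor relatives that have only the loss to recommend them by formula, without an N-methyl assignment.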